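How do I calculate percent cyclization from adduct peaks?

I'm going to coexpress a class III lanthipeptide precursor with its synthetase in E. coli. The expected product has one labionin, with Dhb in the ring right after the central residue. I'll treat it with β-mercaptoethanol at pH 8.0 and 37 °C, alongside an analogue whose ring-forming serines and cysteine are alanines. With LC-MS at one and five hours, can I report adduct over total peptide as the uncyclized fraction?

That calculation could label a fully cyclized preparation as mostly failed. In at least one scaffold, Dhb at that position adds βME under mild conditions, roughly a third in an hour and most in five, while the same Dhb in a linear analogue doesn't react. Check whether yours behaves that way before assigning the peak.

Your alanine analogue can't decide it. It lacks Dha as well as the ring, so an adduct on the product alone fits either leftover Dha or reactive Dhb. Do confirm that its threonine is dehydrated, since an absent adduct doesn't tell you whether Dhb is there.

Give a fresh aliquot of product iodoacetamide and look for +57.02 Da, which marks free cysteine. Check that MS/MS fragmentation is suppressed within the rings. Then hydrolyze, derivatize and run LC-MS to separate labionin from lanthionine plus Dha, which intact mass cannot do.

If you find labionin and no free cysteine, report the peptide as cyclized, and list the +78.01 Da fraction simply as βME reactivity.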